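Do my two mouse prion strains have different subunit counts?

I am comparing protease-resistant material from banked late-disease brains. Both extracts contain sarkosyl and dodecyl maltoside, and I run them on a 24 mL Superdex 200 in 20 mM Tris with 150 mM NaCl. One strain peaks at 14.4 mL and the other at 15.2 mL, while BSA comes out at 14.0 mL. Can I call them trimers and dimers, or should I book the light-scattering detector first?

Your samples contain detergent, but your running buffer has none. Under those conditions, much larger prions can emerge near BSA, apparently because they stay stuck to the resin until the injected micelles arrive. Elution varies somewhat by strain, so your gap need not reflect subunit count. A scattering detector could simply return the micelle mass, around 70 kDa.

Book the ultracentrifuge. For each strain, put the starting extract and the peak on iodixanol velocity gradients, with monomer and known size standards alongside. Adjust the samples to the density of the gradient top, and include a gradient with detergent. Blot every fraction. Dimers and trimers should sit near the top. For anything deeper, quote a bound against the standards in preference to the column value. Also try adding both detergents to your running buffer, since a move toward the void suggests sticking.

Late-disease, protease-resistant particles are mostly hundreds of kilodaltons to several megadaltons, whereas early-infection or freshly amplified preparations can be mostly small. The literature is mixed, so check both strains directly.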